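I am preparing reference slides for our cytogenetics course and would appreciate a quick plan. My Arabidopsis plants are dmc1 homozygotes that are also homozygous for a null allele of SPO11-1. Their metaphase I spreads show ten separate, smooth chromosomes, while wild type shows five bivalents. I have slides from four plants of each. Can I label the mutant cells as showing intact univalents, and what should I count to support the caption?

Yes, use that label. Smooth univalents deserve suspicion when a mutant makes meiotic breaks and may fail to mend them, since damage can stay hidden until sisters separate at anaphase II. Your plants lack SPO11-1, so the programmed breaks are not made and there are none to conceal. Your metaphase I slides are sufficient. Count univalents and bivalents in well-spread cells, summarize the counts by plant, and show wild type alongside. State in the caption that the chromosomes are intact and unpaired because recombination was never initiated.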